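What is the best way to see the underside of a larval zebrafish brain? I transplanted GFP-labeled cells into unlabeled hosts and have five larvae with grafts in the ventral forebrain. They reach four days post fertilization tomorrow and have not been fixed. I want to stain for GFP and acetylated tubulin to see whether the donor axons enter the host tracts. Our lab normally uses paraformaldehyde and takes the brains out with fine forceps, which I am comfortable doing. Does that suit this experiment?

Paraformaldehyde followed by hand dissection works well, and its drawback is speed, at around five minutes a brain. That becomes a real obstacle with a hundred larvae. For such batches, you can fix in 2% trichloroacetic acid, digest briefly with collagenase and swirl the brains free, at some cost to certain antigens and bright-field detail.

You have five larvae, though, which means about half an hour at the microscope. Piloting a digestion would take longer than the whole job. Fix, dissect and stain them just as your lab normally does.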